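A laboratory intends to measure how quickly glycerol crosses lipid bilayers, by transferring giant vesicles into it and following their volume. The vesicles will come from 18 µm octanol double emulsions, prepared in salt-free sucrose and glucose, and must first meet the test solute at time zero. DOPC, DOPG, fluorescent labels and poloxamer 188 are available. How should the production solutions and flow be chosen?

The experiment forces an ingredient out of an established formulation, which puts the remaining quantities in question. This matters particularly for a surfactant, since it acts on the very interfaces that must rearrange to form the product. At high levels it can tear the emerging film, possibly by making neighbouring regions differ in tension.

Glycerol, being the test solute, has to be left out of production. The conventional 5% poloxamer can then rupture vesicles during octanol separation, leaving too few to measure. Losses are nearly complete in some laboratories, while others routinely succeed, and the cause of this variation has not been tested.

Start with a trial batch containing calcein and a membrane label. Numerous filled vesicles justify staying at 5%. A fluorescent background with oil droplets and few vesicles calls for trying the following conditions, which are drawn from one setup and are not a proven optimum.

Put 0.1% w/v poloxamer in 0.5 M glucose outside, and 0.02% in 0.5 M sucrose inside. Dissolve 2:1 DOPG:DOPC at 25 mg/mL in the octanol. Pass the droplets through a channel 15 µm high at about 1 mm/s, allowing 30 seconds. If oil pockets stay attached, increase lipid or charge before resorting to 2,000 × g for one minute, and select cap-free, dye-retaining vesicles for the permeability measurement.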